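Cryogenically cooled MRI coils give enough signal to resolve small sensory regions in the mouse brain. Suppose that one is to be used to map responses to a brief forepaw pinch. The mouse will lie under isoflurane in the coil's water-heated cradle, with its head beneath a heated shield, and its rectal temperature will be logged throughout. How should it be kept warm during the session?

Usually, the water is adjusted until rectal temperature is normal, but that reading misses hot contact underneath. The belly–floor interface reaches about 40 °C in a CryoProbe cradle with a heated shield, and 45 °C or more in conventional cradles. Whether this alters pain responses is unknown.

If your water exceeds about 38 °C, measure directly over the pipes with fiber-optic probes calibrated inside the magnet. Keep the cradle if every site stays within 2 °C of rectal temperature. If any reaches about 40 °C, suspend the mouse on a grid in a chamber with 36 °C air, which eliminates the hot spot.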